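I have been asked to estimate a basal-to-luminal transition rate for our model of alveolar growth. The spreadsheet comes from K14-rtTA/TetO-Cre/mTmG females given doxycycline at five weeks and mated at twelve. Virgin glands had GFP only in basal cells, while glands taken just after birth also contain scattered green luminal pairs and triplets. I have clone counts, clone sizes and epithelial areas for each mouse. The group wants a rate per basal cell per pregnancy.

I can't treat each clone as a transition. This driver can label luminal cells during pregnancy without doxycycline, even when virgins look clean, so my entire rate could be leak. The evidence is only qualitative, so I need our own background from never-induced females with all three transgenes, matched for stage and parity. I'll calculate clones per epithelial area for each mouse and subtract the never-induced mean from the induced mean. Only an excess could reflect conversion, and it might include luminal cells labeled during the pulse. Meanwhile, I'll report probable leak and leave the rate unfitted.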